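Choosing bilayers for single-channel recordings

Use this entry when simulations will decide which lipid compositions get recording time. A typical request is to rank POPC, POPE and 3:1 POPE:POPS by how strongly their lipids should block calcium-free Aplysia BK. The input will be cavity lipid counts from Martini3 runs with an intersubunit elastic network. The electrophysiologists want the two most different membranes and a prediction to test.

1. Compare cavity water and lipid with atomistic data before ranking anything. This pore usually dewets atomistically, and lipid tails block it. The Martini3 pore stays wet and holds about half as much lipid or less, mainly headgroups, so its ranking need not describe block.

2. Prepare each candidate with both a wet and a water-excluded pore, otherwise identical. This matters most, because drying greatly increases entry and all but removes the gap between membranes. It is our best stand-in for dewetting, and the wet run is its control.

3. Delete the cavity water in the dry copies and stop it returning with V = ½k(R − r)² for r < R, and zero beyond. Here r is a water bead's distance from the centre of a ring of pore-lining backbone beads. Start at R = 1.1 nm and tune R and k so that nothing outside the cavity dries. In GROMACS, use a spherical flat-bottomed restraint with a negative radius and water reference coordinates at that centre.

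4. Restrain the backbone in all copies at 1000 kJ/mol/nm² during equilibration and 1 kJ/mol/nm² during production. Check alignment, because the sphere is fixed in space.

5. Run tens of microseconds per condition with independent replicas, so that gaps in the ranking can be judged against error.

6. Tally water, headgroups, tails and distinct lipids in a cylinder of 1 nm radius reaching 2 nm from the innermost filter residue toward the cytoplasm. Separate tallies distinguish visits from block. One bead represents about four waters or lipid heavy atoms.

7. Give the recording team both rankings. Expect POPC above the mixture when wet and a near tie when dry. The tie does not prove that real membranes behave alike, since an artificial void may accept any lipid. Recommend the pair with the widest wet gap, and state that the predicted contrast concerns entry into a hydrated pore only.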